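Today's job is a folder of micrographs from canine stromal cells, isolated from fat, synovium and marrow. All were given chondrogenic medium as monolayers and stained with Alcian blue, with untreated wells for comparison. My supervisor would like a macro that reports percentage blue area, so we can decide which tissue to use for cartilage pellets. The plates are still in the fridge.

A colour threshold would count blue cells along with deposited matrix. Cells that make little cartilage can stain strongly inside, and untreated wells won't correct for that if induction causes it. So I'll score location first, pairing brightfield with phase contrast on coded wells. Only blue extending between and beyond cell outlines counts. I'll compare the fraction of fields showing it, induced minus untreated, and give purely intracellular colour no credit. The score is unvalidated and rests on thin equine evidence, so I'll confirm our choice by safranin O and collagen II in pellets.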